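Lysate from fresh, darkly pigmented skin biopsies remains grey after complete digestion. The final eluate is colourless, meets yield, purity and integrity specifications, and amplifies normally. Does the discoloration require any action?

No action is needed. The grey colour is almost certainly melanin, which survives proteinase K digestion and is expected from darkly pigmented skin. Melanin can inhibit PCR if it carries through, but your colourless eluate and normal amplification show that purification has removed enough of it. Use the DNA as planned and keep the protocol as it is.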